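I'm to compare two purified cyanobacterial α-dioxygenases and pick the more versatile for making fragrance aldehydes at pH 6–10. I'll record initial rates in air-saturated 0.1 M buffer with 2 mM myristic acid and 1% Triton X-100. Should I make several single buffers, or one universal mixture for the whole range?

The obvious worry is pH drift, but air saturation supplies only about 0.25 mM oxygen, too little reaction to trouble this much buffer.

That very excess bothers me more. Anything that so outnumbers the reactants can make a feeble side effect count. Pyridine does this as a solvent in sugar–phosphate couplings, attacking reactive sugars and diverting them from the product.

With a mixture, my enzymes would face every component at every pH. Both could look narrow and sluggish, and I might pick the winner for its buffer tolerance. Indeed, phosphate and some sulfonate buffers can strongly inhibit α-dioxygenases, and a universal mixture can shrink a broad profile to a false spike.

So I'll use single buffers at 0.1 M: acetate at pH 6, Tris–HCl at 7–9 and glycine–NaOH at 9–10. For each enzyme I'll compare Tris against glycine at pH 9, keeping the series separate on the plot.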